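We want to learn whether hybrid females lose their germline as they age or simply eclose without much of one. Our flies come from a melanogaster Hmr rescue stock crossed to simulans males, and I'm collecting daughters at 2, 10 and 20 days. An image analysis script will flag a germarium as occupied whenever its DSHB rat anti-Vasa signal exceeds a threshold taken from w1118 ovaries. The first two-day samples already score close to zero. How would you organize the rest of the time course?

What stands out is the pairing of simulans fathers with the DSHB rat antibody, which cannot detect simulans Vasa. Early hybrid germ cells, from the germarium to stage 3, have shown only that paternal protein. Your script may thus be measuring the absence of melanogaster Vasa in tips that still contain germ cells, and lowering the threshold will not fix that.

Restart the series, including day 2, with a Vasa antibody that you have confirmed on germaria from pure simulans and pure melanogaster. Feed that channel to the script. Derive the threshold from hybrid germaria, since a w1118 cutoff could discard weak positives, and inspect the negatives for spectrosomes and fusomes using alpha-spectrin.

At every age, add the monoclonal in a separate color and note what share of occupied germaria it misses. The expression delay has been described only in young females of one cross, so you cannot assume a constant error.

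Finally, plot occupied germaria as a fraction of all those scored, using the same stated rule for selecting ovaries at each time point.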